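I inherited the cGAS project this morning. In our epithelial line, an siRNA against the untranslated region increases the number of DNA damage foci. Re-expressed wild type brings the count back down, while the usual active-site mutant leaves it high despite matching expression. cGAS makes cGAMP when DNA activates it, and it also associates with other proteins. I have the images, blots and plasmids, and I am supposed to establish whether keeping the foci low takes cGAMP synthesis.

The natural first move is another active-site mutant, but it could share a conformational or binding defect with the first, and my blots would miss that. I need independent ways to switch cGAS off. I will include a single DNA-contact substitution away from the active site, plus a catalytic deletion if partner binding can be preserved. At matched expression, I will measure cGAMP and foci for each. Any rescuer that survives a careful check for residual activity argues that synthesis is dispensable. For now, I can only record that one mutant failed.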